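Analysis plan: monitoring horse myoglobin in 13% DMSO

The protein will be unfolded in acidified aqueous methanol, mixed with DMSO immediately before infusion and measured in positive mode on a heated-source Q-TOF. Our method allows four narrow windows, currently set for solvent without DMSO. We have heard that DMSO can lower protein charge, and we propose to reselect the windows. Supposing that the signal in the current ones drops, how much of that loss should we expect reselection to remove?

The essential step is to record the complete envelope at 13% DMSO and find the four consecutive charge states with the largest summed intensity. This removes the loss caused by watching the wrong states. It does not guarantee the original signal, since moving windows cannot restore any fall in total ion intensity.

We expect the envelope to move towards higher m/z, and will leave the scan widest on that side. Myoglobin's mean charge decreases from about 3% DMSO onward, and is roughly one to three units lower by 15%. Laboratories differ in what they see, however, so the amount recoverable must come from our own check.

DMSO-free infusions will bracket the 13% infusion, with a flush before the last and all other conditions matched. For each, we will calculate the intensity-weighted mean charge. Within the 13% spectrum, the best four-state sum minus the current four-state sum gives the signal that reselection recovers.

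We will report that gain and adopt the new windows provided the mean charge shifts by more than the bracketing runs differ.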